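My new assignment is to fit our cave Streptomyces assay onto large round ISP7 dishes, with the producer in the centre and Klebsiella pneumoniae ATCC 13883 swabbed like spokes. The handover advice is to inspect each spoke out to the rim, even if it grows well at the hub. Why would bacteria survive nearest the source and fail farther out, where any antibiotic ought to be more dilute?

The cause is unsettled, but the behaviour is real: on ISP7, this strain grows near some cave Streptomyces and is partly or wholly inhibited farther away. One possibility is an Eagle effect, in which an antibiotic works better at a lower concentration. Another is that the producer shelters nearby cells by altering pH or nutrients. Either way, looking only at the hub misses the activity. I'll compare each entire spoke with those on a matching ISP7 dish carrying an inactive isolate, and mark outlying inhibition as active even when growth touches the centre.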